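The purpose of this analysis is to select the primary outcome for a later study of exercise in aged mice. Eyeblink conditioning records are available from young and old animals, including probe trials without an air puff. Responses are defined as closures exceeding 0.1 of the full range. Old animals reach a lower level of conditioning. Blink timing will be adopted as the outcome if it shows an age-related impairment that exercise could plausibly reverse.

A simple latency comparison could lead us to adopt a timing outcome that really tracks how much was learned. Incidental lid movements pass the 0.1 criterion at random times and will be overrepresented among the old animals' responses. Any intervention that strengthened conditioning would then appear to repair onset and peak timing.

We will first display amplitude against both latencies by age, using probe trials with stable baselines. The first session will serve as a reference for largely untimed movement.

The primary model for each latency will be:

`latency ~ age_group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Amplitude will be entered per trial on its original scale, as a spline if needed. Secondary fits will omit amplitude or apply a higher criterion, set above the scattered small events by an analyst masked to age. Frequency, amplitude and all timing estimates will be reported separately with confidence intervals.

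Timing will be selected only if the age difference holds after adjustment and among large responses of comparable size. Otherwise, or if amplitudes scarcely overlap, we will select response frequency. That choice would not establish that aging spares timing, since adjustment can conceal linked changes.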